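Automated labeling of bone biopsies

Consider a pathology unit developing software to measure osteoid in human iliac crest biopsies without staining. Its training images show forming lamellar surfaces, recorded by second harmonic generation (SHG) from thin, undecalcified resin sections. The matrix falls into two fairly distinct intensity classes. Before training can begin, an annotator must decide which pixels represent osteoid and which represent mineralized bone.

Assigning the brighter class to bone seems natural, since bone is packed with fibrils, but it is likely to reverse the labels. In such sections, deep osteoid is expected to give the stronger signal despite its sparse fibrils. Ordered collagen molecules suffice for SHG, and mineral possibly suppresses the signal from mature tissue.

The labels should therefore come from mineral content. Acquire calcium and phosphorus maps from the very sections used for the training images. Serial sections vary too much to locate a layer only about 8 µm wide. Bring each pair of images into register using osteocyte lacunae, then label the mineral plateau as bone. Mark the adjoining band that has SHG but little or no mineral as provisional deep osteoid. Give the intervening calcium gradient, roughly 10 µm wide, its own class.

Support for the intensity ordering is still sparse, so verify it in each biopsy. For neighboring regions of similar lamellar orientation, (osteoid intensity − background)/(bone intensity − background) should exceed one. Superficial osteoid, which lacks birefringence, need not be bright and requires separate annotation.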